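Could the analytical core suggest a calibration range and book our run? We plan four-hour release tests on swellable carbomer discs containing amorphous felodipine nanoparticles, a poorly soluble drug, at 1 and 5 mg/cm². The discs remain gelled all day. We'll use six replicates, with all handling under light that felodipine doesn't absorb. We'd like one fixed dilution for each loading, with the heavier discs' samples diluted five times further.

Photodegradation would be the standard concern with felodipine, but your lighting deals with it.

Before booking, notice that your dilutions presume more output from more of a nearly insoluble input. Compounds like that can aggregate when abundant, leaving less in play. Certain plant flavonols hold back staphylococci at middling concentrations but let them grow at higher ones, perhaps for this reason.

If felodipine behaves similarly inside your gel, the samples you dilute most will already be the weakest. They could drop below our quantification limit in all six replicates.

We can't say that it will, but amorphous curcumin particles in slowly disintegrating cellulose-based films can yield a smaller absolute mass at higher loading, probably because drug precipitates inside. Even equal concentrations are therefore an unsafe assumption. Send a pilot at both loadings, minimally diluted, with measured payloads and disintegration times. We'll calculate concentration as payload per area × area × fraction released ÷ medium volume, and set standards covering 1% to 100% release. If the heavier discs release less, try a faster-disintegrating matrix before booking the replicates. That change restores release in the curcumin films, while swapping plasticizer or adding polymers that help at low loading does not.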